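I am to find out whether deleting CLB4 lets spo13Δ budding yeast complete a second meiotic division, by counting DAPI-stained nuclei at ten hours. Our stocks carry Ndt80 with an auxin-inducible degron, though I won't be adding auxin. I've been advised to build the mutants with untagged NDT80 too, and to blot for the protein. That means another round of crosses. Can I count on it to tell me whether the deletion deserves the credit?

Yes, the untagged mutants show whether the deletion works alone. Even uninduced and without TIR1, the tag cuts Ndt80 about tenfold. Normal cells hardly notice, but about half of spo13Δ cells regain the second division, so my stocks already contain a suppressor.

I'll sporulate spo13Δ and spo13Δ clb4Δ side by side, each tagged and untagged, and blot stage-matched, auxin-free samples with an antibody against Ndt80 itself. If the untagged double mutant is rescued, I'll credit clb4Δ. If the deletion adds rescue only alongside the tag, I'll claim it for that background alone.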